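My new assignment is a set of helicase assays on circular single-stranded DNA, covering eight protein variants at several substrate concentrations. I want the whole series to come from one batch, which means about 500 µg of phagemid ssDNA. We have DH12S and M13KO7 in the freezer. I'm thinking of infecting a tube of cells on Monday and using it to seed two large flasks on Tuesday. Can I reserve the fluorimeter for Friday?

Friday depends on the substrate, and Tuesday's step could leave me without any. Infected DH12S that would have produced well can give no detectable ssDNA after dilution and regrowth. If the helper copies itself too poorly to last through many divisions, that would make sense, as only the cells present at infection would count for much. Infecting the big flasks while they're thin is no bargain either, since it cuts the yield several-fold.

I should grow two 200 mL cultures to about OD600 0.6, give each roughly 3 × 10¹¹ plaque-forming units, and select overnight in those same flasks. That could cover my 500 µg. A larger dose would just waste stock.

What holds at one bench doesn't always hold at another here, so Monday becomes a pilot. I'll infect 20 mL duplicates at 0.1 and 0.6, at a multiplicity of 3, and dilute some of each dense culture two hours in. On Tuesday I'll precipitate equal supernatant volumes, digest with proteinase K and compare bands. I'll scale up the best condition on Wednesday and reserve the fluorimeter for the following week.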